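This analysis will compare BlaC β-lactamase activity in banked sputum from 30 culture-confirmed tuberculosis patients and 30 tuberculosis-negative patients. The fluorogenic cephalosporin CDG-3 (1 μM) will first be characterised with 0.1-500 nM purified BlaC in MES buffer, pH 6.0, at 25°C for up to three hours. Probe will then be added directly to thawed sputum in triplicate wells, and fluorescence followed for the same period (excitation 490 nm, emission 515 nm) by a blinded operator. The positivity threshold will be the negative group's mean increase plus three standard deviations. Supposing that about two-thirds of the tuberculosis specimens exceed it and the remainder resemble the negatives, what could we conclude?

About 20 positives out of 30 would give a sensitivity of 67%, with a 95% confidence interval of roughly 47 to 83%. Because the negative group defines the threshold, specificity would need to be estimated in separate specimens.

It would be tempting to say that the remaining third contain little or no BlaC. However, the probe will have been characterised in a clear buffer at pH 6.0, whereas the specimens will be neither buffered nor liquefied. Raw sputum varies widely in pH, viscosity and opacity. Mucus can keep probe from reaching clumped bacilli, pH affects both the enzyme and the fluorescent product, and blood or pus can attenuate the signal. These effects could plausibly hide a real positive, and variable background among the negatives would also raise the threshold. Triplicates and blinding correct none of this, and the buffer curve cannot convert sputum readings into enzyme amounts.

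We will therefore spike aliquots with purified BlaC to measure recovery, retest after liquefaction in strong MES buffer at pH 6.0, and compare signals with smear grade. Poor recovery would indicate interference. Good recovery with a persistently low signal after liquefaction would favour little active enzyme.

We could conclude that this direct protocol detects raised probe-cleaving activity in about two-thirds of tuberculosis specimens. Without those checks, we could not say whether the rest have low BlaC or activity masked by the sputum.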